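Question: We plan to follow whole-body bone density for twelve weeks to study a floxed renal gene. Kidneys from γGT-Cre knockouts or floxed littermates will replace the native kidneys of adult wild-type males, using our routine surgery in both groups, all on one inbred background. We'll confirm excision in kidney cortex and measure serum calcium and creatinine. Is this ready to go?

Best answer: Most people would worry about surgery affecting bone, but both groups undergo the same operation.

More interesting is your use of a supposedly selective tool with a body-wide readout, since any unrecognised target can contribute effects that get assigned to the intended one. An antibody used to remove neutrophils, for instance, probably also directly removes eosinophils in allergic lungs. Likewise, γGT-Cre can recombine in spine even when long bone is negative, so ordinary knockouts need spinal testing and inspection for vertebral and tail defects.

But for that to happen, the scanned animal's spine must contain both Cre and a floxed gene. Your recipients are wild type, and their vertebrae have neither. Whatever happened in a donor's backbone stays with the donor. Go ahead with the planned scans, cortex PCR and serum tests, and attribute a density difference between groups to the grafts.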